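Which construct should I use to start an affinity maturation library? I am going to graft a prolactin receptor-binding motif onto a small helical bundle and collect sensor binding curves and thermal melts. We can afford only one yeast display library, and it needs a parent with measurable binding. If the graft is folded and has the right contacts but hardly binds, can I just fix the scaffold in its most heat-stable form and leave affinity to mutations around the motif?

People commonly settle the scaffold by melting temperature and treat affinity as a local matter, but that can lock a whole library into a poor parent. Helicity at 90°C is compatible with no binding at all. Conversely, a bundle that already melts near 70°C can gain more than tenfold in apparent affinity from a disulfide far from its motif, exceeding the gain from nearby bonds. That effect is established for one far-end pair in a designed three-helix bundle, so find out whether it applies to yours before buying the library.

First, make sure the model has no interface clashes, because a crosslink will not remove them. Then design several variants, each with a single cysteine pair at bonding distance and all receptor contacts retained. Distribute the pairs along the bundle. The one you must not omit uses only scaffold positions and connects the far ends of the helices bearing the motif.

Second, express them as soluble proteins, purify the monomers and verify them on a non-reducing gel, as added cysteines can pair incorrectly.

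Third, collect a concentration series for every one, including any intended merely as a stabilized scaffold. Run the original graft for comparison and prolactin as a positive control. If prolactin fails, get the assay working before you interpret the rest.

Fourth, check the leader's affinity in solution. If its advantage disappears there, rerank the variants by solution binding. If nothing beat the parent to begin with, confirm that the disulfides formed, then try different positions or redesign the graft.

Do not reject a rescued variant for being much weaker than prolactin, since closing that gap is the library's job. Take the tightest confirmed monomer, check that it still binds when displayed on yeast, and build the library on it with its cysteine pair held fixed.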